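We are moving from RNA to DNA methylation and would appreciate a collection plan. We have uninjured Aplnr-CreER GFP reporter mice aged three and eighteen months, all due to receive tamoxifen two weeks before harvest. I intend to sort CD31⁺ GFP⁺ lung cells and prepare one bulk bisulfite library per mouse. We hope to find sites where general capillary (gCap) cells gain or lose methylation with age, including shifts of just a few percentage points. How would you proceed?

Put most of your effort into checking which cells supply the DNA. Aplnr-CreER marks mainly gCap cells, but arteries and veins hold a few percent of the labeled population. Microscopy may overlook their finest branches, and the proportion reaching a collection tube is unknown. Bulk methylation averages over cells, so an age difference in that proportion could create shifts as large as those you seek.

1. At each age, start from viable singlets that lack CD45, EpCAM and Ter119 and carry both CD31 and GFP. Regard this parent as gCap-enriched.
2. Add two candidate stains. Use CD157 to remove venous cells, then select high Kit to reduce arteriolar and leftover venular cells. Kit alone is insufficient because its expression may taper along vessels.
3. Set thresholds using fluorescence-minus-one controls, and collect trial samples of the parent, the CD157⁻ Kit-high fraction and everything rejected.
4. Extract RNA from these samples. Assay Slc6a2, Bst1 and Amigo2 for veins, Gja5 for arteries, and Aplnr and Kit for gCap cells. Gpihbp1 and Npr3 cannot certify purity, as labeled venules express them.
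5. Judge success by depletion of arterial and venous markers that played no part in sorting. Make the gates stricter until depletion plateaus or you approach the minimum DNA input. Sorter reanalysis cannot replace this test.
6. Interpret the older mice separately. Their gCap cells can turn up Slc6a2 and Vwf even without injury, so check several other venous markers and locate those two transcripts in age-matched sections.
7. If possible, count residual contaminants in a single-cell pilot. Then fix the gates and collect the cells for bisulfite libraries.

If the fractions will not separate, report methylation in gCap-enriched Aplnr-lineage endothelium, and state that small age differences could reflect cell composition.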